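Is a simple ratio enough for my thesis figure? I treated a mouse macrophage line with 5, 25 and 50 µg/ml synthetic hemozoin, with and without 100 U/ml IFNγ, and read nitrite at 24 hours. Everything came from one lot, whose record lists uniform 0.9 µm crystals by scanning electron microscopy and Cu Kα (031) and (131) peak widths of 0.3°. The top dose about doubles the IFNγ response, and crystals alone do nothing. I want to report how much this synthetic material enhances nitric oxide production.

Yes, use the ratio and report it as it stands. At each dose, divide nitrite with crystals plus IFNγ by nitrite with IFNγ alone from the same experiment. Plot the average and spread across independent experiments, and show the crystal-only controls too.

Dosing by mass becomes misleading when a hurried, unstirred or overheated synthesis produces clusters of crystallites roughly a tenth of a micrometer across. Such material is more potent in mouse macrophage culture, and can turn a twofold enhancement into about threefold while still giving the expected infrared bands.

Your lot record rules that out. Uniform 0.9 µm crystals are within the parasite's size range, and the narrow peaks agree with the images. The microscopy also excludes oversized crystals, which diffraction alone could miss. You have no reason to remake the lot or adjust the numbers.

Put those measurements in your methods, and name the cell line and synthetic material in the legend. A claim about natural pigment would require a direct comparison at equal heme doses, but your present question is already answered.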